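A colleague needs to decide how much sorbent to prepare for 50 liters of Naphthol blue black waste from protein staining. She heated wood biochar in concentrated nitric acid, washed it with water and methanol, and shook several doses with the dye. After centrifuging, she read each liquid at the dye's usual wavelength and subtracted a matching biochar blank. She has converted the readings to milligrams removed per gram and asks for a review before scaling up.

The hot nitric acid step puts the batch estimate in doubt. Char treated this way can keep releasing brown fragments despite washing. They seem to bind dissolved dye, moving its band roughly 35 nm toward the red. Dye still in the liquid would then count as removed, and she would probably prepare too little sorbent. Her blank corrects only for the fragments' own color.

Before scaling up, she should shake the char in dye-free buffer at matching doses, pH and contact time, then centrifuge and look for browning. She should scan that liquid, the test supernatants and a dye-only control. After blank subtraction, peak position and shape must match the control within replicate scatter. Known dye additions to the leachate should also read like buffer standards, although this extra check is unproven.

If everything agrees, uptake is (C0 − Cf) × V/m, using control and residual concentrations, liquid volume and char mass. If the band moves, she should withdraw the uptake figures and size the batch using a separately validated measurement, such as chromatography with spike recovery.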